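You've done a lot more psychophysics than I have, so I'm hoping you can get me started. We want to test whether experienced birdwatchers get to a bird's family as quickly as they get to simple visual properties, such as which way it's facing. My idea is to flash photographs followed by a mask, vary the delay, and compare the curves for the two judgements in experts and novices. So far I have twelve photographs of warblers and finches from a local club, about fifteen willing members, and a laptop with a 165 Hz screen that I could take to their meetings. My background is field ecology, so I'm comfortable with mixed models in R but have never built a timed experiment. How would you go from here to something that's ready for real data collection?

I'd build a rough version in PsychoPy and pilot it on three or four people, while collecting more photographs. With twelve, people will memorise the pictures, so aim for 40 or more per family, across several species. Match bird size, pose and background between families, and mirror images at random so that direction is balanced.

Show fixation for 500 ms, the photograph for three frames (18 ms), then a 300 ms scrambled-bird mask starting 3, 5, 8, 12, 18 or 30 frames after photograph onset. Run the judgements in separate, counterbalanced blocks, with 40 trials per delay per task. That's 480 trials, or about 35 minutes with breaks. Teach novices the families first using different photographs, and include some unmasked trials.

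Adjust the delays until the pilot spans chance to near ceiling. Also pilot a bird present/absent block at the middle delays, with half the trials showing only background before the mask. If the mask hides one family better, seeing nothing can become a clue to family but not direction, flattering the family curve. Adjust contrast or replace poorly detected photographs until the families are similarly detectable, and recheck in the main study.

Keep the laptop plugged in, disable variable refresh, fix brightness and viewing distance, and use a quiet side room. Check timing with a photodiode, or roughly with slow-motion phone video.

Fit a binomial mixed model with a 50% guessing floor (brms can do this), crossing log delay, task and expertise, with participant and photograph effects. Compare the gap between the tasks' 75% thresholds across groups, remembering that this measures viewing time needed, rather than decision speed. Simulate from the pilot to see whether fifteen per group is enough, and get ethics approval before recruiting.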